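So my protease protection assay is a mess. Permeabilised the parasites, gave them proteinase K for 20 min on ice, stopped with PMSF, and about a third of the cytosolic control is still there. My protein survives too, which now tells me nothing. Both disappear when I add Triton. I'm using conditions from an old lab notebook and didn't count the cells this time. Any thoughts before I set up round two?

My best bet is incomplete permeabilisation, from too many cells for the amount of detergent. If a third of the parasites stayed sealed, they would protect both proteins. The Triton result shows that the protease is active and both proteins are digestible, at least in detergent.

To separate the causes, permeabilise an aliquot without protease, spin it, and blot equal shares of pellet and supernatant.

- If about a third of the control stays in the pellet, permeabilisation is the problem, so titrate the detergent. Check which one the notebook uses, because ordinary saponin lysis leaves the parasite plasma membrane largely intact.
- If nearly all of it is released, digestion is limiting. Try 30 minutes with twice the proteinase K, or a less tightly folded control.

For round two, I'd do the following:

- Count synchronised trophozoites, free them with saponin and wash well. Use a fixed density, say 5 × 10⁷ per 100 µl of isotonic buffer without protease inhibitors, and break up clumps gently.
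- Try 0.01, 0.02, 0.05 and 0.1% digitonin for ten minutes on ice. Take the lowest dose that releases at least 90% of the cytosolic control while retaining a soluble luminal marker, such as BiP for the ER or HSP60 for the mitochondrion.
- Split one permeabilised batch into no protease, protease alone, and protease plus 1% Triton. Start with 100 µg/ml proteinase K for 30 minutes on ice.
- Stop with 2 to 5 mM freshly added PMSF, then put the samples into hot sample buffer and boil immediately. Leftover proteinase K works well in SDS and can destroy protected protein.

Your protein's survival becomes meaningful once the cytosolic control disappears and the luminal marker survives in the same tube. If no digitonin dose achieves that, treat 30 to 34 hour trophozoites with 1 µM KAE609 for two hours in normal-sodium medium before saponin, which lets saponin open the parasite plasma membrane, and check the same markers. Lower doses can leave some cytosolic proteins behind even when aldolase leaves completely. Not every saponin lot works, so first confirm that yours releases aldolase with drug but not with DMSO.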